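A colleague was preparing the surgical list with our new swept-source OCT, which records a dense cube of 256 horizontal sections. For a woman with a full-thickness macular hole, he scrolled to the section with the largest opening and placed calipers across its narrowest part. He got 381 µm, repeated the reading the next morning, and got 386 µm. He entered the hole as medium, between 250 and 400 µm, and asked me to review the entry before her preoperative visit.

Rescan this eye with a radial pattern before confirming the group, and until then record it as "381 µm, dense horizontal cube, possibly large."

The size we need, the minimum linear diameter, is the hole's waist in the direction where the hole is widest. Many holes are oval, and about three times in four that direction lies away from horizontal. A dense cube finds the center well, but all its horizontal sections cut the oval at the same angle. His two readings could therefore agree closely and both be too small.

At her visit, proceed as follows:

1. Center about 24 radial sections on the hole by hand, giving her other eye a fixation target. Repeat any decentered scan, since it can exaggerate ovality.
2. Switch to the 1:1 µm display and find the meridian with the widest opening.
3. In that section, measure the narrowest gap parallel to the pigment epithelium, staying clear of any operculum. Assign the group from this value without adjustment.
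4. Divide the gap in the perpendicular section by that value. A ratio near one means the hole is round and direction made little difference.
5. Report the value, scan mode and group together. Keep the original reading for comparison with trials that used horizontal scans.

If she cannot be rescanned, leave the flag in place. Standard rasters read roughly 45 to 50 µm low on average, but dense cubes probably lose less, so that correction should not be copied here. Even a 20 µm shortfall, however, would put her above 400 µm.

The evidence for the offset is narrow, and radial sizing has not been shown to predict surgical outcomes better. To learn our instrument's offset, scan a series of eyes both ways, average the radial-minus-horizontal differences, and see whether they change with hole size.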